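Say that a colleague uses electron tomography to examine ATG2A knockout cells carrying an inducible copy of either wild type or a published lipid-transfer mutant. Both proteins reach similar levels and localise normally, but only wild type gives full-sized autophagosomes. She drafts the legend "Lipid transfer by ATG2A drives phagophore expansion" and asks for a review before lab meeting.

The legend claims more than the tomograms show. ATG2A also tethers membranes, and informal bench experience says to expect mutants like hers to be defective at this in vitro. Imaging the failed expansion more finely doesn't identify which activity was missing.

She should assay both purified proteins side by side, following liposome tethering by absorbance at 405 nm alongside NBD dequenching. Wild-type tethering with no transfer would support her interpretation. Until she has that result, she should change the legend to "The mutant fails to support expansion, which may reflect lost lipid transfer or impaired tethering."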